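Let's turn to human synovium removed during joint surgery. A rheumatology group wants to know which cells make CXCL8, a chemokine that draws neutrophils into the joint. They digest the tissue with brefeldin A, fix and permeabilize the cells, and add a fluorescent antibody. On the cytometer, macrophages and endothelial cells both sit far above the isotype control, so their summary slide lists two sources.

CXCL8 binds heparan sulfate, and endothelium is covered in it. A chemokine biologist would immediately wonder whether those cells made the protein or collected it. You see, opening a cell does nothing to hide its outside from the antibody. Brefeldin A won't strip off what is already attached, and the isotype looks clean because the antibody really is finding CXCL8.

So divide the digest. Stain half cold and intact, then fix and permeabilize it. Stain the other half after permeabilization, with the same antibody, concentration and settings. Remove each half's own background from its medians. Now total minus surface gives you a rough internal signal for each population, rough because fixation changes staining.

Next, sort the populations and measure CXCL8 mRNA, because cells can also swallow a neighbor's protein. You may say "producer" when internal protein and message agree. A bright surface with little message points toward capture.

Evidence for this distortion comes from another chemokine in a mouse tumor, so divide surface by total to see whether it matters in your joint tissue.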